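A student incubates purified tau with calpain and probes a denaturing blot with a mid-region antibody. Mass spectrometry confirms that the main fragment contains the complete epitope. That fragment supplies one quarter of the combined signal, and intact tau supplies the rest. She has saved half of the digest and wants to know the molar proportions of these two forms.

1. Is one quarter of these molecules cleaved?

She cannot tell yet. Sharing an epitope does not ensure equal signal per molecule. Evidence on this bias is limited, so tau needs its own check.

2. What should she measure?

She should run the saved digest on a Coomassie gel, divide each band's linear-range intensity by its sequence-calculated mass, and compare these approximate molar proportions with the blot's.

3. Would a missing blot band exclude another product?

No. She must first show that a meaningful spike of that particular fragment is detectable.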